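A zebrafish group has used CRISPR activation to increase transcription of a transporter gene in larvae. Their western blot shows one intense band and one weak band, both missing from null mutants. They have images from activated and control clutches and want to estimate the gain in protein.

Let one band supply fraction f of the control signal and rise F-fold while the remainder stays constant. The sum becomes fF + (1 − f), so quadrupling a 10% band gives only 1.3-fold. Null mutants cannot reveal which band responds.

Therefore, divide each unsaturated, loading-normalized band by its own control mean, and report both. In Cnr1-activated mouse neurons, the Immunogenes antibody's faint ~45 kDa band can rise two- to fivefold while its dominant ~33 kDa band holds steady. Findings differ between labs, so identify your responsive band in a pilot and confirm it in fresh clutches.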